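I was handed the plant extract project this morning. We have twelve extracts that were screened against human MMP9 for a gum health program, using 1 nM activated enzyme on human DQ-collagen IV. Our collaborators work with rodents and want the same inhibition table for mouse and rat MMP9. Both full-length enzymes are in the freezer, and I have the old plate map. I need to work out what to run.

Before any extract goes into a well, I must show that each enzyme cuts the substrate I give it. The old plate map only establishes that for human MMP9. At 1 nM on human collagen IV, I expect the mouse enzyme to look like a blank even when it is active. I cannot predict the rat enzyme from either of them, so it gets its own validation.

First, I will record the species of every enzyme and substrate. I will activate the enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35.

Next comes porcine DQ-gelatin at 25 µg/ml for 30 minutes. I will dilute around 0.25 nM for human and 1 nM for mouse, and cover a broad range for rat. I want concentrations where initial rate tracks enzyme amount. There I can compare preparations as (sample slope − blank slope) / enzyme concentration.

I will also try all three at 1 nM on 25 µg/ml collagen IV for three hours at 37°C, with 495 nm excitation and 515 nm emission. The mouse negative is weakly supported and has no stated detection limit, so I want to see it myself. If human enzyme digests this lot and mouse enzyme digests only gelatin, the pairing is at fault. If mouse enzyme digests neither, I will revisit its activation and quality.

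Only then will I add extracts, on gelatin if all three enzymes clearly beat the blank there. I will rerun the human enzyme so that the columns share a substrate. Each entry will be 100 × [1 − (inhibited − blank) / (uninhibited − blank)], which means nothing without uninhibited cleavage. Plant extracts can fluoresce or quench, so I will check for both.

My report will make no claims about mouse collagen, higher enzyme concentrations or living gum tissue.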